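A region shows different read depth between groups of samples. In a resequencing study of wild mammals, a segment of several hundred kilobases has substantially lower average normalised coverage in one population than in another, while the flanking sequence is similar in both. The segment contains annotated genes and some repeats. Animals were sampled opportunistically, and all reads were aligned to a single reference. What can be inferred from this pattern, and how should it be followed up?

On its own, the pattern shows only that fewer reads from one population map there. A deletion, or a duplication in the other population, is plausible, but with opportunistic sampling I'd first exclude unequal sex ratios. If the segment is X or Y sequence misplaced among autosomal or pseudoautosomal flanks, it could produce this result without any population difference in the genome. A reference built from a male can contain Y sequence even if it lists no Y.

Plot normalised depth for each animal in windows of about 10 kb, masking repeats, and label by population, sequencing batch and genetic sex. Half depth in males and full depth in females indicates X linkage, while female depth below about 30% of male depth suggests Y, which you should confirm by male-specific PCR. Mismapped X or repeat reads can lift true Y above that cutoff. If the population difference disappears within each sex, you have your explanation.

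A real deletion should instead give clusters near full, half and zero depth regardless of sex, with shared sharp boundaries and no heterozygous SNPs in single-copy animals. A duplication gives steps above full depth and skewed allele ratios. Look for split reads and discordant pairs at the edges, using Delly or Manta and then IGV, although repeats can hide breakpoints.

Reference bias is the other main candidate, especially if the low population is more distant from the reference or carries an introgressed haplotype. Expect patchy loss, with many mismatches and clipped reads, that improves on mapping to a closer assembly. A difference confined to repeats suggests repeat abundance or ambiguous mapping. If depth tracks batch, tissue or DNA quality, correct for GC content and compare similarly prepared samples.

If a copy number variant survives these checks, confirm it by droplet digital PCR or qPCR at two or three unique sites against an autosomal control, or by PCR across the junction. Long reads from a few carriers are the fallback for a complex structure. Then genotype everyone, exclude close relatives and see which genes are affected. Even a confirmed frequency difference can reflect drift, so compare it with genome-wide differentiation before suggesting adaptation.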